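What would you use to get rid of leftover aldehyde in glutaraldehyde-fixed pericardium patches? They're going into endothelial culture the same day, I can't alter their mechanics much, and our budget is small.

I'd use glycine. It is cheap, caps free aldehyde groups under mild conditions and leaves the existing crosslinks alone, so the mechanics should change very little.

Rinse the patches in sterile PBS three times for 10 minutes, then soak them in filter-sterilized 100 mM glycine in PBS, pH 7.4, for two to four hours at room temperature or 37 °C. Use at least 10 mL per square centimeter, rock gently and change the solution halfway. Follow with three 15 minute PBS washes and an hour or two in complete medium, which you discard before seeding. Don't skimp on the washes, because unbound glutaraldehyde leaves dense tissue slowly.

Lysine at 50 to 100 mM and the same pH works if that is what you have. Don't count on a stronger solution to save time, since the usual hydrochloride form adds salt, which may slow the reaction. Sodium borohydride, about 0.1% and freshly made, removes aldehydes irreversibly, but it releases hydrogen that can disrupt the tissue, so I'd keep it as a fallback. If toxicity persists, first try extending the glycine soak and washes to 24 to 48 hours.

Seed a spare patch in a well with cells on the surrounding plastic too. If cells die around it by the next day, something is still leaching. If they thrive on the plastic but not the patch, the surface is the problem, and an hour's coating with fibronectin at 10 to 20 µg/mL should help.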